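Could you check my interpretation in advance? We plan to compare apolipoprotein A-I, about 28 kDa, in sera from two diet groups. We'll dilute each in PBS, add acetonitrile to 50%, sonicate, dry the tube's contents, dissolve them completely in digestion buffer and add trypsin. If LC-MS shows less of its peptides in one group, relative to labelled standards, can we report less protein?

Your solvent step resembles a cleanup by precipitation, and cleanups undercount whatever leaves with the unwanted material. In acetonitrile depletion of serum, buffer salts send small proteins into the pellet at lower solvent percentages. That is why depletion calls for plain water and 60% acetonitrile.

Such a loss requires that something be thrown away, however, and you dry and redissolve everything in the tube. Any apolipoprotein that precipitates still reaches the trypsin. Keep your PBS and your 50%, and run the comparison as planned. A drop that passes your usual statistical test can be reported as less apolipoprotein A-I in that group.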